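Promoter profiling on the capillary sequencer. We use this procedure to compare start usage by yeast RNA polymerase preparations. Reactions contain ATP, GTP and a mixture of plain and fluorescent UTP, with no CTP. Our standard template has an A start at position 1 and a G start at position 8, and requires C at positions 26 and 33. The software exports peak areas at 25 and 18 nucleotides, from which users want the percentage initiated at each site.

Report the 25-nucleotide peak as a maximum for upstream initiation until you have checked its 5′ end. The stop at 26 can leak, and RNA running from 8 to the stop at 33 is also 25 nucleotides long. A sharp capillary peak may contain either RNA or both.

1. Run a matched reaction containing [γ-32P]GTP and phosphorimage it on a denaturing gel. Unlike the internal dye, this label identifies RNA begun at position 8.
2. Avoid phosphatase, which removes the label, and include inactive polymerase as a control, because kinases can also transfer it.
3. Divide the long band's radioactivity by the short band's to obtain r. Measure this for each preparation, since leakage may differ.
4. Divide the short peak's area by its expected dye count to obtain S. Downstream RNA, including read-through, is D = S(1 + r).
5. Calculate U = (long-peak area − rSn)/m, with n and m the expected dye counts of read-through and upstream RNA. This subtraction can remove the entire peak.
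6. Report U/(U + D) only if further read-through is negligible and turnover is similar, because the accounting assumes both.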